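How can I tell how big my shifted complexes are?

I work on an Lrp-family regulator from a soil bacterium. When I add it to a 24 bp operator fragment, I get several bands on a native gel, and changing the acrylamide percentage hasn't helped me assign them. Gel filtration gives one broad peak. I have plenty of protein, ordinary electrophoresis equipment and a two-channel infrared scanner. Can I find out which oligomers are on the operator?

Fix the binding reaction gently with glutaraldehyde, then run it on a cold SDS gel and scan for the DNA. You might expect the detergent to strip off the probe, given how poorly glutaraldehyde reacts with duplexes. However, a short duplex can remain with a fixed oligomer, giving you size and DNA content together. A native shift depends too much on shape and charge for that.

1. Put different infrared dyes on your operator and a nonspecific duplex so that they can compete in one lane.
2. Try fresh glutaraldehyde between 0.01% and 0.5%. Keep to a low concentration that preserves the native oligomer, because too much distorts migration. For p53, 0.025% is suitable.
3. Mix up to 2.5 µg protein with up to 250 ng DNA in 50 µl. Allow 15 minutes at 25°C, then 20 minutes with fixative.
4. Add SDS sample buffer, and skip heating unless you have checked that retention survives it.
5. Load fixed, unfixed and probe-only samples. This comparison is essential, since the evidence comes from human and mouse p53 and your regulator may differ. Add protein alone and a binding-defective mutant, which should give ladders without dye.
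6. Run a 4–12% MOPS SDS gel at 150 V and 4°C until the 50 kDa marker is three-quarters down, about 3.5 hours. Free probe may run off.
7. Scan both channels before staining for protein, then superimpose the images.

Assign the dye-positive bands against the markers, allowing about 15 kDa for each of your duplexes. Nonspecific DNA may label the basic oligomer too, so judge specificity from competition and the higher bands. Dye divided by stain estimates relative loading.

Don't extract affinities, as the retained fraction is unknown. Co-migration also cannot establish absolute stoichiometry or geometry, so check against your native gels and use electron microscopy if necessary.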